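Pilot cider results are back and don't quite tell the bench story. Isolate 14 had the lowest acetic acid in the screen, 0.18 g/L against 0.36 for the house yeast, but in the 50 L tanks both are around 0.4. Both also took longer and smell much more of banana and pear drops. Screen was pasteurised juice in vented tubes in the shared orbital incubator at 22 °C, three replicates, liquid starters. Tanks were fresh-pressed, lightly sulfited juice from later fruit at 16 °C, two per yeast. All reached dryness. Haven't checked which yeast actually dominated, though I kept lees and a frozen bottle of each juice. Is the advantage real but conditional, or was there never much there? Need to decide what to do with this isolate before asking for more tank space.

My bet is a real advantage under screen conditions, provided the three replicates agreed, but the tanks may not have tested it. Keep isolate 14 and hold off asking for space. I'd consider these explanations, in order:

1. Wild yeasts took over. Light sulfiting leaves survivors, which would explain both treatments converging. The fix is a stronger starter and sulfite matched to juice pH.
2. The advantage depends on conditions. Shaken, vented tubes supply much more oxygen than tanks. Moderate aeration tends to lower acetic acid and suppress acetate esters, so the screen may have flattered 14. Shaking can also add scatter, making a lucky winner likelier. Temperature and juice composition also changed. Early aeration and nutrients might recover the advantage.
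3. Bacteria or the later fruit contributed acetic acid and obscured the difference. That calls for sounder fruit and better air exclusion after fermentation.

Slower, fruitier ferments are expected with cooler, less aerated conditions, so those changes don't themselves suggest contamination.

Start with what you saved. Measure acetic acid, assimilable nitrogen and pH in both juices. Plate the lees promptly and type about 20 colonies per tank against both pure strains, using interdelta PCR if they are Saccharomyces. Look for bacteria under the microscope too.

Then compare both yeasts in both juices, pasteurised, at 16 °C in unshaken, airlocked tubes. Triplicates make twelve ferments, and 30 mL each is plenty. Add six under the original screen conditions, and six in unpasteurised pilot juice sulfited as before. Match the original fill in the shaken tubes, since a smaller one can drive acetic acid up instead. Shaking effects vary between labs, so check yours against six identical tubes left still at 22 °C. Pitch about two million viable cells per mL throughout, follow weight loss and sample at dryness.

If 14 wins in the cool, still tubes but loses its edge in raw juice or was scarce in the lees, fix establishment and then request three tanks per yeast. If it wins only in the earlier juice, try matching the nitrogen first. If it wins only under the original conditions, or nowhere, leave it in the freezer and rescreen your runners-up cool and unshaken.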